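A rule fitted to one class treats that class's habits as universal, so its predictions for outsiders lean toward the original.

In one molecular simulation model, a correction to the charge distribution of hydroxyl groups suits the small alcohols on which it was tuned. Carried over to dilute glucose, it weakens each hydroxyl's hydrogen bonds, and the effect adds up across the molecule.

Likewise, experience with ordinary mice predicts plenty of marble burying for an anxiety drug to reduce. Mothers tested with their litters hardly bury at all, leaving even an effective drug nothing to lower.

**Exercise**

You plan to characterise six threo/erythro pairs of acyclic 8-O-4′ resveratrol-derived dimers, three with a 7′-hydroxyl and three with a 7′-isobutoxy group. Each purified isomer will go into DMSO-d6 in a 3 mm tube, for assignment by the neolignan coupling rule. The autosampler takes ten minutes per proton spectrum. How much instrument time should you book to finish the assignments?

**Solution**

The tempting answer, two hours, assumes that these dimers behave like neolignans in chloroform, just as glucose was taken for a small alcohol and a mother for any mouse. The rule promises H-7′/H-8′ couplings of 7–9 Hz for threo and 3–4 Hz for erythro. In DMSO these alcohols give about 6.4 and 6.3 Hz, probably averaged by rotation. The erythro samples would look threo, and the session would assign nothing.

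Repeats and ROE spectra won't help, even for the ethers. Book enough for twelve sets of carbon, HSQC and HMBC spectra, timing one set first and resolving a few tenths of a ppm. Within each pair, threo is provisionally the isomer with C-7′ and C-8′ both 0.5–1 ppm higher. Add two proton slots for an alcohol pair in acetone-d6, where threo should show about 7.0 Hz and erythro 5.8 Hz.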